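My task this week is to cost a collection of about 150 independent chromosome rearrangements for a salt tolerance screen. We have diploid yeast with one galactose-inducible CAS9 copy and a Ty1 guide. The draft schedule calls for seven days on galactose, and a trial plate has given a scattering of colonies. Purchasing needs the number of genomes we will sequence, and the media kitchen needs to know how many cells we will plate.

Most people would assume that a week of cutting packs each genome with events, and order very few libraries. That would leave me short. Cells that keep cutting mostly die, and the survivors have usually shed CAS9, probably through the damage itself. They then stop accumulating changes. For the same reason, I needn't budget for discarding CAS9-negative colonies as blanks.

I should assume about three alterations per clone, leaving out aneuploidy, whether induction lasts hours or days. Only half or so are structural, with the remainder being loss of heterozygosity. My order is therefore 150/(3 × 0.5), or about 100 genomes.

Induction time mainly changes the plating. At around one survivor per thousand, the draft needs about 100,000 cells. A four-hour pulse followed by glucose should need fewer than 200, so I'll propose that, with spare plates.

These are loose figures from a single guide and background. Before committing the money, I'll cure a pilot batch of the guide plasmid, sequence it, and replace 1.5 with our own rearrangements per clone, counting each paired terminal deletion and duplication once.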